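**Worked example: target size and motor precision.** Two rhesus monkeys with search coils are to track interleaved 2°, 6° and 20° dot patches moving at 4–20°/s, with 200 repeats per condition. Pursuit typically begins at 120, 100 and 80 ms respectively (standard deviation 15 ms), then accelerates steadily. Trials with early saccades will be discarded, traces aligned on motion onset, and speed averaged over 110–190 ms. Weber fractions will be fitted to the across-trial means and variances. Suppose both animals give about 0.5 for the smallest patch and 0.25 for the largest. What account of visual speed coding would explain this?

My first thought is that larger patches recruit more motion-sensitive neurons and average away noise. Before accepting that, though, I need to know what a fixed window does to responses that start at different times.

If the eye accelerates steadily, its speed is acceleration multiplied by time since pursuit onset. At the window's midpoint, 150 ms, the eye has been moving for about 30, 50 and 70 ms for the small, medium and large patches. With 15 ms of latency jitter, the standard deviation divided by the mean is then roughly 15/30, 15/50 and 15/70, or 0.50, 0.30 and 0.21. The smallest patch often starts its response after the window opens, and allowing for that lowers its figure to about 0.4.

So I get approximately the observed twofold difference with no noise in speed coding at all. Acceleration cancels from the ratio, meaning that this timing variability even scales with the mean, just as Weber's law would. Both monkeys would show it, and 200 repeats would simply measure it precisely.

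I therefore would not infer any account of visual speed coding from 0.5 versus 0.25. Most of the difference is expected from sampling the small-patch response earlier in its rise, where the same jitter is proportionally larger. I would align each trial on its own pursuit onset, average over the same interval after onset, and compare variances at matched mean speed. I expect the gap to shrink greatly, and only what remains would call for an explanation such as neural pooling.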